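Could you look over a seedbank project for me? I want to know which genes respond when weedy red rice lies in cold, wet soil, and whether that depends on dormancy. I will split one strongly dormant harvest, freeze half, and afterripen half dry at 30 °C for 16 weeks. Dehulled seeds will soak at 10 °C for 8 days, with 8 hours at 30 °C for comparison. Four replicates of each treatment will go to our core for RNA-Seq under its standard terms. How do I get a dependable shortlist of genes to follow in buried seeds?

Talk to the core first, because its standard terms could remove half your design. In at least one strongly dormant red rice, seeds afterripened this way and then imbibed have an RNA Integrity Number (RIN) of roughly 6–7, against 8–9 for dormant seeds, although they germinate fully. The gap appears after both of your soaks. A cutoff of 7 or 8 could therefore reject every nondormant replicate.

1. Ask the core now to accept values near 6, and budget seed for extra extractions.

2. Pilot both lots side by side, using your actual soaks. Keep spare powder frozen, and set some seeds to germinate.

3. If the afterripened RNA scores lower, re-extract powder from both lots by a second method suited to starchy seeds. Agreement among replicates and good dormant controls cannot exclude damage during extraction.

4. If there is no gap, keep the normal cutoff. Do the same if the second method closes it, and use that method throughout. If the afterripened values stay low while the dormant ones stay high, accept them.

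5. Prepare all libraries identically, for example with the TruSeq RNA kit and 1 µg of total RNA each. RIN 6–7 material can give usable libraries.

6. Compare numbers of detected transcripts, the most abundant transcripts and clustering to catch gross distortion. In that red rice, the groups diverge strongly after the warm soak and less after the cold one, despite low RIN in both, so integrity alone is unlikely to account for the divergence.

7. Inspect read coverage along every candidate, since individual transcripts could still be biased. Give lower priority to genes whose apparent drop comes mainly from missing reads at one end.

If the gap survives re-extraction, sequence all sixteen samples, state that RIN is confounded with dormancy status, and take the candidates with sound coverage into your burial work.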